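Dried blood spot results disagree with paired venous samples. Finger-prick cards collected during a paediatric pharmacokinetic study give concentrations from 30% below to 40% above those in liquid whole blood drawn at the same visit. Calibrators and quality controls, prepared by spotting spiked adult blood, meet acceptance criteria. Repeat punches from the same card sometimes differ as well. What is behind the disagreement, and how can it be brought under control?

The likeliest cause is uneven finger-prick spots, compounded by haematocrit differences. A fixed punch assumes a fixed blood volume, which holds for pipetted adult blood but not for variable drops from children, so your QCs cannot reveal the problem. The best single fix is to collect a measured volume, typically 10 to 20 µL, and extract the whole spot.

1. Spot size and unevenness best explain the disagreement between punches. Small, smeared or overlapping drops load the paper differently, and edges can differ from centres. Train staff to wipe away the first drop, avoid milking and apply one drop per circle. Dry cards flat for at least three hours and store them with desiccant.

2. Haematocrit adds bias between children. Low-haematocrit blood spreads further and usually reads low, while high-haematocrit blood reads high. Centre your calibrators on the study range and test QCs at about 0.25, 0.35, 0.45 and 0.55. Check recovery from aged spots too, since whole-spot analysis won't fix poor extraction.

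3. Drug on the fingers can cause sporadic high results, especially with oral liquids or crushed tablets. Wash and dry hands, and keep whoever doses away from the cards.

4. Capillary and venous concentrations can really differ during absorption, so draw pairs within five minutes and record both times.

To separate these quickly, pipette fresh venous study blood onto cards and compare whole spots, punches and liquid blood with the matching finger-prick cards, using matched calibrators. If only the finger-prick results disagree, the cause is collection or a capillary difference. If venous punches also disagree but whole spots agree, it is spreading. If whole spots disagree too, investigate recovery and stability. Plot existing differences against haematocrit, spot diameter and time after dose as well.

For cards already collected, reject poor spots by predefined criteria and apply a haematocrit correction only if it holds in independent pairs. Aim for two-thirds of pairs within 20%. If that fails, rely on the venous results and switch to liquid microsamples.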